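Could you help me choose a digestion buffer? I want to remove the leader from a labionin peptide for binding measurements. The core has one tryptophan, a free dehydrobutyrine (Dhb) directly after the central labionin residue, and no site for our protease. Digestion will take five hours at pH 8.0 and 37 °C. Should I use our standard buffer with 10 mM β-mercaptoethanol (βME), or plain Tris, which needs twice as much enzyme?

Extra protease would normally raise fears of cutting the core, but yours offers it no site. I would look instead at the long contact between a buffer additive and a group constrained by a ring. A group that is sluggish in an open chain need not stay so after cyclization, which can push it partway toward the geometry it adopts on reacting.

Here the additive is a thiol and the group is Dhb. Your digest could double as a labelling reaction, leaving you to measure the binding of a mostly modified peptide.

Although the adjacent quaternary carbon looks protective, labionin can make this Dhb much more reactive toward thiols, probably by distorting it. Your standard conditions leave linear Dhb alone, yet can convert over 70% of the cyclized form. That figure rests on one scaffold, but it justifies spending the enzyme. Use plain Tris, and exchange the protease into it if its stock contains thiol. Check the released core by LC-MS for a +78.01 Da species, and if any appears, look for βME carryover before blaming incomplete cyclization.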